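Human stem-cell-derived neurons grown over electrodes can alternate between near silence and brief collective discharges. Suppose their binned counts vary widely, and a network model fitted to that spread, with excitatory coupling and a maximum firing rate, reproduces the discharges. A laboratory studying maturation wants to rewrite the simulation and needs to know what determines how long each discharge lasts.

Begin with one electrode, whose recent inputs set a mean count λ. Represent its extra variability by a multiplier g ~ Gamma(shape r, scale 1/r), and let the count be Poisson(gλ).

Averaging over g gives a negative binomial with variance λ + λ²/r and zero probability (1 + λ/r)^(−r). When λ is far below r, these approach the Poisson values, so quiet periods are little affected.

During a discharge, take λ = 2 and r = 0.25. The zero probability is about 0.58, against 0.14 for Poisson. Holding λ fixed, three successive zeros are roughly eighty times likelier. Such gaps withdraw excitation, and saturation prevents the occasional huge count from compensating. The noise thus offers a way out of the active state.

It follows that plain Poisson sampling with the same parameters should produce frequent, extended discharges. Re-estimating under Poisson alters the couplings too, and tends instead to make discharges rare.

The rewrite must therefore retain the model's r and redraw g independently for every electrode and bin. This argument does not fix the effect's size, which should shrink if adaptation alone ends discharges. Measure it by simulating with and without g.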